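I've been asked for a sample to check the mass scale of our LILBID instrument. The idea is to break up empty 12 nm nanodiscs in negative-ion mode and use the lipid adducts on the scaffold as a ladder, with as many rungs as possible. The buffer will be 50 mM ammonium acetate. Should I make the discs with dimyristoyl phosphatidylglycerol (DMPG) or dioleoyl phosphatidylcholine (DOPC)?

My instinct says PG, since its hydrogen bonds and salt bridges should tighten once the water is gone. But that ranks two molecules by one end, without asking which end is being held. A group can be capable of strong bonds and still add little if its partner mostly touches another part of the molecule.

Here the scaffold wraps around the tails, which is probably why headgroups count for so little, though that explanation is untested. My candidates also have different tails. Following my instinct would give me the shorter ladder, and I might blame the laser.

The known pattern is that anionic or hydrogen-bonding headgroups leave no extra lipids on the scaffold. With dioleoyl chains, PC, PG and phosphatidylserine all give about twenty. PC stays high with every chain type tested, whereas DMPG gives roughly half as many, and smaller discs lose more.

So I'll use DOPC and keep the 12 nm size. I'll check homogeneity by size exclusion, raise the laser energy until scaffold monomers show resolved adducts, and fix it there.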